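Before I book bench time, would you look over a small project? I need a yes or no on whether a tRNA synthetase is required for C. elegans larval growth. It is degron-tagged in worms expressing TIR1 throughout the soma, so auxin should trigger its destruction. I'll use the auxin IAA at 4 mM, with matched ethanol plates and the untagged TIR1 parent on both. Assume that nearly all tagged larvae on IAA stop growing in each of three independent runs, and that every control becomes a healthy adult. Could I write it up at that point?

Yes, that outcome would answer your question, and I would keep the design as it stands.

There is a circumstance in which I ask for a second auxin. In larvae with somatic TIR1, IAA and the synthetic auxin K-NAA can produce different phenotypes from the same tagged protein. Depleting the nuclear receptor NHR-25 at 4 mM, for instance, arrests most animals on IAA and none on K-NAA. One compound can thus mislead someone who sees little or nothing, or who wants to name the exact stage at which a protein is needed.

You would have an obvious, repeatable defect, and you ask only whether the enzyme is required. Whatever K-NAA did, it could not undo that finding. Your ethanol plates would show that the tagged strain grows normally with solvent alone, and your parent strain would show that IAA is harmless without the tag.

Synchronize the larvae, carry out your three runs, and count arrested and adult animals in each. State the auxin and dose in your methods. If the counts come out as you describe, report that the synthetase is required for larval growth.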